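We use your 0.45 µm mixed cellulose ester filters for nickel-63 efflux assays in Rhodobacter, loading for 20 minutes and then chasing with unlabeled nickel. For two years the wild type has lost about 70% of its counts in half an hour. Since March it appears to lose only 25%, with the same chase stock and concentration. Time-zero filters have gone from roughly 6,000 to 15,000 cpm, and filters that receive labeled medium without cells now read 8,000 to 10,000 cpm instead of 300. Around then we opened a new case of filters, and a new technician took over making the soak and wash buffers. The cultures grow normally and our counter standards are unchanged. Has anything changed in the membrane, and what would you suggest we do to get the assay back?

Your cells are probably exporting normally, and the problem is nickel sticking to the filters. Subtracting a 9,000 cpm blank from 15,000 gives your old 6,000, and losing 70% of that would look like a 28% loss overall, close to what you see. I can't tell from this whether the membrane has changed, but I'd suspect the buffers first.

Mixed cellulose ester binds nickel unless it is blocked or washed with a competitor, so the likeliest cause is that EDTA or unlabeled nickel was omitted or diluted, or the pH is off. Have the technician walk through the preparation alongside the old notebook, since the missing step may never have been written down. Next comes a filter lot that binds more nickel. Less likely is label precipitating in the medium, for example with phosphate at high pH.

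You can separate these in an afternoon without cells. Filter labeled medium in triplicate through old and new filters, each with the current buffers and with fresh ones made by someone experienced from the original recipe. Borrow another lot if the old case is gone. High counts that follow the buffer or the lot give you the answer. If everything is high, prefilter the labeled medium and repeat. A large drop points to precipitate, so remake the medium and label dilution.

If the original recipe is uncertain, start by soaking filters in buffer containing 1 mM unlabeled nickel, then wash twice with 5 mL of buffered saline containing 1 to 5 mM EDTA at pH 7. Confirm that blanks return to about 300 cpm and the wild type to 70% loss. If the lot is responsible, send us both lot numbers and the comparison, and use another lot or polycarbonate filters, which generally bind less.

Runs since March can be roughly corrected where you have same-day blanks, but repeat the important ones, because the blank's scatter is large relative to the late time points.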